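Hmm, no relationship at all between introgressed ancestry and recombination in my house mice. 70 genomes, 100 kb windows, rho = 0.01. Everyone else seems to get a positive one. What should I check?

My first suspect would be noise at 100 kb. With 70 genomes and a small donor fraction, many windows sit near zero ancestry, and fine-scale recombination estimates are noisy too. Recompute at 500 kb, 1 Mb and 5 Mb, and plot mean ancestry by recombination quintile with intervals from a block bootstrap. If the trend emerges at larger scales, you probably just had the wrong resolution.

Next, check that the tracks line up. Mouse maps circulate in mm9, mm10 and GRCm39 coordinates, and a mismatch or a bad join can erase the signal. Confirm the builds and join on chromosome and position. As a positive control, see whether your recombination track correlates with GC content and rises towards the distal chromosome ends. If it doesn't, fix that first.

Then consider the map itself. Hotspots differ between subspecies and PRDM9 alleles, and LD-based maps can be distorted by the introgression you're measuring. Try the Cox pedigree map at megabase scale, which should transfer better.

The ancestry calls could also be hiding a positive trend, because tracts are shorter and easier to miss where recombination is high. If the introgression is old and rare, this may give a negative fine-scale correlation that cancels a positive broad-scale one. Windows mix those scales, so separate them with Haar wavelets, and see whether the signs hold with a second caller and different posterior thresholds. For your main estimate, use mean posterior dosage without a tract length cutoff, mask windows with few informative sites, and check that your reference mice aren't themselves admixed. Simulating neutral admixture on your map and running it through the same caller will show the bias. If that gives a negative correlation, your zero may conceal a positive one. Analyse the X separately, and make sure you're scoring the minor parent in each population, since pooling mice from both sides of a hybrid zone can cancel the effect.

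If it stays flat after all that, it may well be real. The positive relationship depends on selection against donor ancestry at many loci, and it can be weak after very recent admixture or strong drift. I'd then report the estimate with its interval across scales, alongside the effect size your simulations say you could have detected.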